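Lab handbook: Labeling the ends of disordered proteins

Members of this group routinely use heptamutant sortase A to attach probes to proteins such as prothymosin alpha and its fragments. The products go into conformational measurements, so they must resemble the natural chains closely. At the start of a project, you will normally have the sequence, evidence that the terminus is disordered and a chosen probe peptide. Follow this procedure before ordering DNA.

1. Examine about five residues upstream of the planned motif. Clustered aspartates and glutamates can cause slow, incomplete ligation, so disorder alone is no reason to omit a spacer. Nobody yet knows how many it takes, so test doubtful cases both ways.
2. Follow a strongly acidic stretch with one glycine, then the motif and its usual trailing glycine. This is the key decision, because it can restore high conversion with little sequence change. For unstable proteins, substitute the faster ten-residue glycine-serine spacer. Tails lacking a cluster may need neither.
3. Pilot at room temperature for four hours, sampling twice an hour. Minimal spacers need time, and brief spells on ice will probably be insufficient.
4. Match the probe and its concentration to the final preparation, because a lower excess can reduce both rate and yield.
5. Compute product / (product + substrate + hydrolyzed protein) from deconvoluted mass peak areas, and stop when product holds steady. Pool adducts with their parent peaks to avoid miscounting.
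6. Run spectroscopy alongside a native control, since efficient labeling does not establish unchanged conformation.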